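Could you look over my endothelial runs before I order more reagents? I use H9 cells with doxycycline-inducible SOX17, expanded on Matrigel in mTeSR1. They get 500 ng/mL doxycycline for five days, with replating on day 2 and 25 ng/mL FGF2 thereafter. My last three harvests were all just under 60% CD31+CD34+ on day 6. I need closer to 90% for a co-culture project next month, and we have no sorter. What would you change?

Most people would raise FGF2 first, but its benefit plateaus around your present dose. I would change what the cells grow in beforehand, because expansion in albumin-containing mTeSR1 may be costing you roughly 30 percentage points. Move half your stock into albumin-free E8 now, and allow about three passages before inducing. Keep the other half in mTeSR1, run your existing induction on both, and compare CD31/CD34 on day 6. The evidence for this gain comes from a single line, so let that comparison decide. If E8 helps, bank the adapted cells.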